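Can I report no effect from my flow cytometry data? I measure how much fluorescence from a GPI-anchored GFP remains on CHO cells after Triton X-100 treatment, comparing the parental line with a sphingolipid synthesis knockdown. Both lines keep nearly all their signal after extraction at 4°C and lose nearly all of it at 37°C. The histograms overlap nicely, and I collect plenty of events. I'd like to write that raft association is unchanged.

Not yet, because one reading is at the assay's ceiling and the other is at its floor. Cold Triton can spare even poorly associated protein, whereas warm Triton strips well-associated protein too. That happens in the tube, so it affects a cytometer just as it does a blot, and more events won't help.

Run your parental line through a temperature series centered on 20°C, which is only a thinly supported first guess. Find where fluorescence first starts to fall, then lock that temperature and the exposure time. Extract both lines there with equilibrated buffer in a thermostatted block. A weaker association should now show as greater signal loss.

For each culture, calculate retention as (extracted signal − background)/(unextracted signal − background), taking each background from identically handled GFP-negative cells. Use Welch's t-test on three or more biological replicates per line. Keep your original conditions as checks, and confirm that cytosolic GFP washes out.

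Lower retention only at the middle temperature means weakened detergent resistance, which is indirect evidence about rafts in intact cells.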